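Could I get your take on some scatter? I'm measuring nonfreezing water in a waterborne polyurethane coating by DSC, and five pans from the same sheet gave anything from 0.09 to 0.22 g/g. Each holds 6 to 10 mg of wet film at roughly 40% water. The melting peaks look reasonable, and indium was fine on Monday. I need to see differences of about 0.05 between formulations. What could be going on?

My best bet is uncertainty in each pan's total water. Nonfreezing water is a small difference between large numbers: in an 8 mg sample, a 0.3 mg error shifts it by at least 0.06 g/g. Blotting or evaporation can easily do that if you use one water content for the sheet.

Pierce the lids, vacuum dry the pans to constant mass at about 80 °C, and recalculate each from its own water and dry masses. This may rescue your five runs. Weigh before piercing too, since any loss since sealing reveals a leak.

If scatter remains, reintegrate with consistent limits and baselines, as a 5% area error costs about 0.025 g/g. Aim for a standard deviation near 0.02, at which five pans per formulation should resolve 0.05.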